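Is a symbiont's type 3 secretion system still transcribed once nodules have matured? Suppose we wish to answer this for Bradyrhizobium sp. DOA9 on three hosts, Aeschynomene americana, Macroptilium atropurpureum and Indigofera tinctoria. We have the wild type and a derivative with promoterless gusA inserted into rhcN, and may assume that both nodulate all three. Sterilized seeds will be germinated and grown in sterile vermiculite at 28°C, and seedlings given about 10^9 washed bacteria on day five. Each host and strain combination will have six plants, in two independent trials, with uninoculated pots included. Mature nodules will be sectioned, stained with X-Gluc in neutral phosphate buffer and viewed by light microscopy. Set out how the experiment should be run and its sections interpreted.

Let's ask what could turn a nodule blue. We want it to be GusA made from the rhcN promoter, but a native plant or bacterial glucuronidase could also cleave X-Gluc. Plant background is mainly active at acidic pH, and bradyrhizobia generally have little or none, so in neutral buffer we expect it to be slight. To fool us, it would have to stain reporter nodules while sparing wild-type nodules on the same host. Our wild type therefore tests both sources directly.

We should also remember that GusA is stable, so colour could reflect earlier transcription. Enzyme made at infection will be heavily diluted as the bacteria multiply to fill the nodule, making it a poor explanation for strong staining weeks later. It does limit how precisely we can date a faint signal.

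Finally, the insertion probably disables secretion. That would matter if it prevented normal nodule development, but both strains nodulate, and rhcN transcription is driven by upstream regulators that remain intact. We can compare nodule anatomy as we section.

So we run the experiment as planned, confirming that uninoculated plants have no nodules and harvesting mature ones at roughly three to four weeks. We cut fresh sections about 40–50 µm thick from several nodules per plant, then stain both strains side by side at pH 7 and 37°C for the same time, with ferricyanide and ferrocyanide to keep the product localized. Blue infected tissue in reporter nodules, beside unstained wild-type nodules, means the secretion genes are transcribed in mature nodules of that host. If both are colourless, and a known GUS-positive sample stains, expression is off or below detection. If the wild type stains comparably, which is unlikely, we cannot score that host until the background is removed. We judge each host separately across both trials, remembering that the stain reports transcription and does not demonstrate secretion.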